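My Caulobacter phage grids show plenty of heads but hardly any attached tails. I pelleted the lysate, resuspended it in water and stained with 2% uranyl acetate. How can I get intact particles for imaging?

The likeliest culprit is pelleting and resuspension, since the long, flexible tails of many Caulobacter phages break easily. Water can make things worse through osmotic shock and loss of stabilising magnesium.

Start with fresh lysate, ideally 10^9 to 10^10 PFU/mL or more, clarify it at about 5,000 × g for 10 minutes and skip the pelleting. Put 5 µL on a glow-discharged carbon grid for 1 to 3 minutes, blot, touch it to two drops of 0.1 M ammonium acetate and stain for 30 seconds. Avoid phosphate buffers, which precipitate uranyl acetate.

Make a grid of your old preparation alongside. If only the fresh lysate has tails, handling was the problem. If both lack them, try 2% phosphotungstate at pH 7, in case the acidic stain is responsible. Loose tails suggest breakage, whereas full heads with no loose tails anywhere could mean you have a podophage, so look closely for a stub at one vertex.

If you need more particles, use a 100 kDa centrifugal concentrator at low speed, exchanging into 10 mM Tris, pH 7.5, with 5 mM MgSO4. Failing that, pellet at about 20,000 × g for an hour and let the pellet soak loose in that buffer overnight at 4 °C. Use wide-bore tips and don't vortex.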